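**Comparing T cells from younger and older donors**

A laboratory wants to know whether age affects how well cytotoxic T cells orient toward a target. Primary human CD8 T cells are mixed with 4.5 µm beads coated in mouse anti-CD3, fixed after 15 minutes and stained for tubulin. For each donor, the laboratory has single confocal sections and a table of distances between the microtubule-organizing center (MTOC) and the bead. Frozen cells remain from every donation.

These distances can be interpreted only after the beads have been located relative to the cell membrane. Primary T cells can engulf antibody-coated beads, as Jurkat cells do efficiently, and an internal bead may sit beside the MTOC without any surface synapse. A difference in uptake between donors could therefore pass for a difference in polarization. One optical section can miss this.

1. Stimulate more cells for 15 minutes and fix them.
2. Before permeabilizing, add fluorescent anti-mouse IgG. It labels exposed beads and leaves enclosed ones unlabeled.
3. Permeabilize, stain with phalloidin and rabbit anti-tubulin, and collect z-stacks.
4. Report the fraction of beads engulfed or deeply wrapped for each donor.
5. If uptake is rare, score only confirmed surface contacts. Count an MTOC as polarized when it is less than 4 µm from the bead's center, which is 1.75 µm from its surface.

If uptake is common, change to a flat surface, because the cells left after exclusion may be unrepresentative. Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C. Give the cells 1 µg/ml mouse anti-CD3 for 20 minutes on ice, transfer them to the chambers for 15 minutes at 37°C, and fix with warm 4% paraformaldehyde. Stain as in step 3 and image random fields at roughly 0.2 µm steps, scoring every cell and at least 70 per condition. Require the MTOC to be centered and at the glass in both xz and yz views. Set any numerical cutoff from cells on a non-activating adhesive surface, and report MTOC height divided by cell height to allow for spreading.

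How often primary cells engulf beads is unsettled, and neither the scoring bias nor the effect of bead size has been measured. Let the count in step 4 decide which assay to use.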